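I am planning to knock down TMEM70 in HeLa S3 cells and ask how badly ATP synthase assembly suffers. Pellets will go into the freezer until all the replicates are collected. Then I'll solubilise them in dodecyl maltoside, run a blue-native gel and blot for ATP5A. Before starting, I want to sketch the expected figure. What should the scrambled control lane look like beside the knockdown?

My first sketch would have holoenzyme alone in the control, with free F1 reserved for the knockdown. But I should be ready for F1 in both lanes. Some dodecyl maltoside extracts of frozen HeLa S3 cells give that band on blue-native gels, probably because Coomassie G-250 detaches some F1 from Fo. If I count F1 released by the method as an intermediate, I'll underestimate assembly.

So I need to split each extract between blue-native and high-resolution clear-native PAGE. I'll load 8 µg per lane on both, using 3–12% gradients with 3% stacking gels. The clear-native run gets no Coomassie, a cathode buffer with mixed anionic and neutral detergents, and one-tenth volume each of 50% glycerol and 0.1% Ponceau S in the sample. ATP5A remains the right target, since an Fo antibody would miss free F1.

Then I'll compare F1 relative to holoenzyme on each blot. Similar shares would point to the cells, or to freezing and extraction. A smaller share on clear-native would point to a blue-native artefact, and in that case I'll try the complete clear-native method first for scoring the knockdown.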